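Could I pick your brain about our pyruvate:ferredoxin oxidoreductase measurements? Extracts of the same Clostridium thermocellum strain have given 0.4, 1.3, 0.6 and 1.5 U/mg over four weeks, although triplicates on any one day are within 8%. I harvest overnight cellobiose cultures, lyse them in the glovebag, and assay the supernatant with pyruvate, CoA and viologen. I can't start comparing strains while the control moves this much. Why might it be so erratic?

Your tight triplicates point to differences between preparations, and my first suspect is growth stage. Overnight C. thermocellum cultures may be growing one week and starved the next. Standardise the inoculum and harvest at a fixed mid-exponential OD.

Next is oxygen damage, especially during centrifugation outside the glovebag. Use sealed bottles and anoxic buffer with about 2 mM DTT, and assay at a fixed time after lysis. Reagents can also drift, so make CoA and pyruvate fresh, include about 0.4 mM thiamine pyrophosphate, and check the cuvette temperature.

To separate these, freeze single-use anoxic aliquots of one extract at −80°C and run one alongside each new preparation. If it holds steady, look to the culture or lysis. If both move together, look to the activity or protein assay. Once three independent cultures agree, compare strains with a same-day control.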